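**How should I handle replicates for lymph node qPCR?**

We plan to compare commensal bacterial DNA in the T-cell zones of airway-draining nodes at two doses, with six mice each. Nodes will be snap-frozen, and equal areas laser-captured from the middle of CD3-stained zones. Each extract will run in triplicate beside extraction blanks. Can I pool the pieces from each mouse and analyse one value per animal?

**Best answer.** Pooling discards position, which matters if neighbouring material has come along. Membrane tension images, for example, show a misleading rim, probably because they include free membrane beside the adhered part. Whole-node homogenates likewise include capsule and lymphatics, whose bacteria can give hundreds of colonies with hardly any entry. That is why they need compartment counts from sections.

For this to happen, though, the neighbour must be in the tube. Your pieces come from the middle of T-cell zones, so capsule and vessels outside the node are never collected.

Go ahead and pool within each mouse. Average the triplicates, express copies per captured area, and compare the doses with six values per group, reporting them as bacterial DNA within T-cell zones.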